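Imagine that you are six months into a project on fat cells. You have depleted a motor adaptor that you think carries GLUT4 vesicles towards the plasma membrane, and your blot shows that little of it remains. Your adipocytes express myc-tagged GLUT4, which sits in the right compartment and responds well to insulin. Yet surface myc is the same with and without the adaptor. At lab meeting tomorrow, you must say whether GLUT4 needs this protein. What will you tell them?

Tell them only that the reporter was unaffected. Somebody will suggest redundancy, but tagged GLUT4 can behave normally with insulin and inhibitors while barely registering depletions that disturb the native transporter. Even matching endogenous expression doubles the total GLUT4. We don't know whether that excess is the cause, and the evidence rests on a single construct and cell model, so you have to test your own.

First, repeat your knockdown in the parental cells and stain native surface GLUT4. If you lack an antibody, fractionate plasma membranes and support that with glucose uptake.

Then ask whether the reporter deserves further use. Deplete about ten known regulators, such as Rab10 and Stx16, equally in both lines. Measure surface GLUT4 and endogenous transferrin receptor at zero, submaximal and maximal insulin. Express everything as knockdown divided by non-targeting control, and regress reporter-line values on parental values.

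You want a slope near one, with only replicate scatter. Why include transferrin receptor? Because if it agrees between lines while GLUT4 gives a flat slope, you can hardly blame the transfection.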